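# Keeping an aerogel implant on the slide during paraffin histology

When you section tissue with an implant still in place, to judge the material or its boundary with the host, remember that the implant can be lost from the slide. This happens with polyurea-crosslinked silica aerogel in rat tissue, cut as 5 µm paraffin sections and stained with hematoxylin and eosin (H&E). The aerogel survives processing and can be sectioned with the tissue, but it readily detaches early in staining from poly-L-lysine, silane and Superfrost slides. Someone who trusts these usual slides could then read the missing implant as having degraded in the animal.

The aerogel is lost because it does not adhere well enough to those surfaces. On glass coated with egg albumin, it stays in place through staining and coverslipping.

Mount these sections on egg albumin-coated glass slides, such as those from Newcomers Supply, and name the coating explicitly if someone else does your histology.

Before committing a batch, choose a block with the implant visible at its cut face, and put several alternating sections on your usual slides and on albumin slides. Dry and stain them together, so that handling cannot explain a difference, and look for the aerogel before dewaxing and again after coverslipping. If it is already absent before dewaxing, look to cutting or transfer. If it stays only on albumin, use albumin. If it stays on both, your usual slides suffice, and if it leaves both, albumin alone is not enough in your system.

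If slides you have already stained lack the implant, recut the blocks onto albumin. Where that is impossible, record the implant area and any disrupted boundary as not assessable. Never score a gap alone as degradation.

Don't assume that either the loss or the remedy carries over to other aerogels or porous implants, other section thicknesses, frozen sections or immunostaining. Run the same check first in those cases.

Ordinary formaldehyde fixation and paraffin embedding work for tissue containing this aerogel, although the material is hard and a uniform section can take several attempts. Routine H&E serves for organs without an implant. The implant's size and condition at retrieval can also be read as usual, because no slide is involved yet.

When this aerogel must be visible in a paraffin H&E section, choose egg albumin-coated glass, and rule out loss during preparation before giving a missing implant any biological meaning.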